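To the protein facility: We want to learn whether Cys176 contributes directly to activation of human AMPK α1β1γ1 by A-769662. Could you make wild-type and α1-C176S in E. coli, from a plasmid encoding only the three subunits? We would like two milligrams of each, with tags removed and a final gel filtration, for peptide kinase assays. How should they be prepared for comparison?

Aggregation is the usual worry with a mutant, but your gel filtration will reveal and remove aggregates. Our concern is that you are asking one alteration to remove just one function. Functions often share parts, so the intended one gets blamed for several losses. Chelating calcium from Clostridioides difficile spores, for instance, makes a calcium germination signal look essential, probably because it also removes a trace cofactor.

Your substitution takes away both a thiol and a phosphate that stabilises the drug pocket. The mutant should therefore respond poorly, exaggerating the cysteine's direct role.

Wild-type leaves E. coli roughly 60% autophosphorylated on β1-Ser108, whereas C176S has no detectable phosphate there, although it remains activatable. We propose treating both with CaMKK2 and MgATP, which phosphorylates Thr172 and permits Ser108 autophosphorylation. We will follow both sites to a plateau and confirm matching occupancy by mass spectrometry, since the substitution could affect the pThr172 antibody. Use those matched preparations for your drug comparison.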